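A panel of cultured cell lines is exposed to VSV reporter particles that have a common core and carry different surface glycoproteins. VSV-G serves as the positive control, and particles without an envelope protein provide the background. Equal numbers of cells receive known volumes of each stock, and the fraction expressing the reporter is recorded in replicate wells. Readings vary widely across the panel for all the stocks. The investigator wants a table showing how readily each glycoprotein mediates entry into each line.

Test every envelope on every line, and keep any line in which at least one reproducibly exceeds background, whether or not VSV-G does. The reason follows from how a cell becomes positive.

A particle must enter, and its core must then express the reporter. In a simple model, the mean number of successful events per cell is proportional to v × S × E × C. Here v is stock volume, S is stock strength, E is the entry efficiency of that envelope in that line, and C is the line's support for the core.

A blank VSV-G well can mean that either E or C is tiny. Discarding the line assumes that C is responsible. Yet C is shared, so signal through any other envelope shows that the core works. Failures with validated stocks in that line then point to E.

Division by VSV-G cancels C but leaves E_test/E_VSV-G, multiplied by a stock constant. A tenfold weakness in control entry thus masquerades as a tenfold gain for the test envelope.

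To score envelopes separately, first set each line's threshold from replicate, dose-matched background wells. Dilute saturated conditions tenfold, or further as needed. If events follow a Poisson distribution, the negative fraction is exp(−m), so a positive fraction p gives m = −ln(1 − p). Activity per volume is T = (m − m_background)/v.

Now calculate log10(T_line/T_reference), with the same stock on a fixed susceptible line. This cancels S, although differences in C remain. The score is a proposed convention, so check its stability across doses. Tabulate VSV-G like any other envelope.

Reread negatives at around 72 hours and give persistent ones as upper bounds. With few envelopes, add a broad control using another receptor. Confirm solitary positives with a blocking antibody. If everything fails, leave the line unresolved, because separating E from C then requires an independent entry assay.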